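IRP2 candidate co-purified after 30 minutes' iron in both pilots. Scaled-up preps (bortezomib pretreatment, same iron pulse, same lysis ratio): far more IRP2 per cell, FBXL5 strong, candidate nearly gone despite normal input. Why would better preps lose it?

Bortezomib is the likeliest reason. Proteasome inhibition can increase recovery of the bait and one partner while weakening another real interaction, so strong IRP2 and FBXL5 don't make these better preps for your candidate.

The mechanism is uncertain. Your pilots caught IRP2 being actively degraded, and the candidate may act after FBXL5, as a ubiquitin-binding shuttle or extraction factor would. Pretreatment fills cells with ubiquitin conjugates that compete for such proteins, and it lowers free ubiquitin, so much of the extra IRP2 may be poorly modified.

Before dropping the candidate, compare no inhibitor, your current pretreatment, and bortezomib added with the iron, side by side at pilot scale. Keep the 30 minute pulse, include matching no-iron controls, and blot for IRP2, candidate, FBXL5 and ubiquitin. Compare candidate signal relative to precipitated IRP2. If pretreatment loses the candidate, scale up without inhibitor and get your yield from more cells.

If the candidate survives all three, look at the scale-up itself:

- The resin may be saturated, so free IRP2 crowds out a rare complex. Check the flow-through and add resin if needed.
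- Longer handling may let the complex dissociate or lose its ubiquitin. Harvest in small batches, add 10 mM fresh NEM, and bind for an hour.
- Denser cultures may receive less iron per cell, so match the pilot density and medium volume per cell. Strong FBXL5 doesn't prove the pulse worked, because bortezomib also stabilizes it.

Should drug-free preps yield too little, try 0.5 to 1 mM DSP before lysis to hold the complex together.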